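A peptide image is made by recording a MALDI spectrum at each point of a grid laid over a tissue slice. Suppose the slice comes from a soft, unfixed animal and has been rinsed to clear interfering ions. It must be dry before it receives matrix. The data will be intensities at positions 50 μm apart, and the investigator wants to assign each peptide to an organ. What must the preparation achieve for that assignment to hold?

A pixel represents anatomy only if the tissue stays where it was cut. As rinse liquid evaporates, curved surfaces form in the pores and pull on their walls with pressure

ΔP ≈ 2γ/r,

where γ is surface tension and r is pore radius. For isopropanol, γ is about 0.02 N/m, so a 100 nm radius gives roughly 0.4 MPa. This probably explains why delicate sections crack enough to disrupt a 50 μm map.

Evaporation rate is absent from the formula, so nitrogen and a desiccator share the problem. The pores belong to the tissue, leaving γ as the term to change. It vanishes at a fluid's critical point.

Therefore, finish rinsing in isopropanol and submerge the still-wet section in more isopropanol inside a critical point dryer. Replace all the alcohol with liquid CO₂, hold above 31 °C and 1200 psi for 4 min, and depressurize slowly while warm.

The benefit has only qualitative support, in planarians. Compare drying methods on neighboring sections for cracks, peptide intensity and off-tissue signal.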